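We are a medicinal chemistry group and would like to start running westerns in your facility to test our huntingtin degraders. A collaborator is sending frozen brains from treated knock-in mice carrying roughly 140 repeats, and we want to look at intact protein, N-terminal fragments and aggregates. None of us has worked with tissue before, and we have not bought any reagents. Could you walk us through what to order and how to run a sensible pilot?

Start with soluble full-length huntingtin in three vehicle and three treated brains, plus a wild type. Ask your collaborator for dissected cortex and striatum, spare practice tissue, repeat-matched exon 1 transgenic brain and the animals' ages, since young mice have more soluble fragment and sparse aggregates.

Order RIPA buffer, protease inhibitors, Benzonase, a small homogenizer, a BCA kit, LDS sample buffer, reducing agent, 3 to 8% Tris-acetate gels with running and transfer buffers, a high molecular weight ladder, nitrocellulose (PVDF can lose exon 1 huntingtin), total protein stain and secondaries matching the imager. Useful primaries are D7F7 for total huntingtin, MW1 for expanded polyglutamine, including longer fragments, and MW8 or mEM48 for aggregates. Use mEM48 for the exon 1 fragment, which polyglutamine antibodies like 1C2 can miss.

Homogenize on ice in 10 µl buffer per mg, reserve some whole lysate, spin at 15,000 g for 15 minutes, and freeze the pellets and single-use supernatant aliquots. Heat 20 to 40 µg at 70°C for ten minutes, run, and wet transfer overnight at 30 V in the cold. Mutant huntingtin runs above the roughly 350 kDa normal protein. Include a dilution series to confirm that you can measure a 50% loss.

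Once that works, examine fragments in sonicated whole lysate on 4 to 12% Bis-Tris or Tris-glycine gels, titrating mEM48 from 1:50. Exon 1 runs at roughly 50 to 100 kDa depending on the gel. Detection varies between labs, so check against the transgenic and wild type. Aggregates barely enter gels, so treat the pellets with Benzonase, then 2% SDS, and filter through 0.2 µm cellulose acetate on a dot blot manifold before probing. Use the pilot's variability to size the main study.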